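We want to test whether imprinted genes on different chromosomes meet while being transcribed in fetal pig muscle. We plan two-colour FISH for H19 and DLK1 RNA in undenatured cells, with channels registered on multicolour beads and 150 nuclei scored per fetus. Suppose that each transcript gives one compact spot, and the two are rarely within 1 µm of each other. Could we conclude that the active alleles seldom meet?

Most people would first worry about colour misalignment, but your bead registration deals with that.

My concern is that a distance between two products is standing in for a distance between their makers. If either product ends up elsewhere, it gives a false account of its source. Cytometrists meet this when natural killer cells pick up CD3 from T cells during contact, so that the marker appears on cells that never made it.

For you, the misplaced marker is H19 RNA. DLK1 spots stay near their locus in this tissue, but about three quarters of single H19 spots lie away from both H19 loci, probably through migration. The genes could be touching while their RNAs are apart, and you would dismiss a real association.

You could conclude only that the two RNA foci seldom meet. A single compact spot cannot represent its gene until RNA–DNA FISH shows that they coincide. Develop the RNA signals with tyramide, then denature and probe both loci, scoring nuclei in which all alleles are visible. Since H19 is expected to fail that test, and its nearest allele need not be the source, use nascent IGF2 RNA to mark the paternal IGF2/H19 region. Then measure from the untagged, presumably maternal DNA signal to the DNA signal of the RNA-tagged DLK1 allele.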